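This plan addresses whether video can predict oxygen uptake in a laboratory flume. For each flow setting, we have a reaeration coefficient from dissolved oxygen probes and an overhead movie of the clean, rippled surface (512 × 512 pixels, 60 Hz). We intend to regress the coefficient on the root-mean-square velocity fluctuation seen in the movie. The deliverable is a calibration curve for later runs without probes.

The calibration depends on keeping tracking errors out of the predictor. With no distinct objects to follow, default Kanade-Lucas-Tomasi tracking can report large displacements that never occurred, probably by pairing the wrong ripples. The curve could then partly reflect how often the tracker fails.

We will therefore enlarge the window from 31 to 129 pixels square, covering many ripples at once, and reduce the pyramid from three levels to one, limiting distant matches. Forward-backward disagreement of up to 8 pixels will be accepted, because strict screening can exclude most water tracks.

Minimum-eigenvalue points from many frames will be traced 32 frames earlier and later. We will difference their positions, subtract each run's pooled mean velocity and compute the root mean square. Each run will contribute one value, since overlapping windows are dependent.

As these settings lack quantitative validation, we will review track overlays, spikes and survival for 31-, 65- and 129-pixel windows before fitting. A second level will be added only if genuine motion outpaces tracking. The predictor will be labeled image motion, which may differ from water velocity.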